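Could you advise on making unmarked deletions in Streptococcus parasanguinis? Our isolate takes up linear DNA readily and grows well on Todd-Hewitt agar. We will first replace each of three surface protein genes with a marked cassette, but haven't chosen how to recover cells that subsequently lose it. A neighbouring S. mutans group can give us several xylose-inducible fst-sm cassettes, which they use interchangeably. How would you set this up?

DNA delivery is the usual obstacle in a less familiar species, but your isolate has that covered. The word I would question is "interchangeably", since that equivalence belongs to someone else's organism. Switches that have been adjusted to be tolerated when idle and to block growth when triggered can behave alike in one cell and very differently in another.

If you took whichever tube came to hand, your xylose plates might select well or might grow nearly every unedited cell. In the latter case you could lose weeks, and then abandon a method that the next tube would have delivered.

There is a concrete reason to suspect this. The repressor variants XylR(A7T) and XylR(A7S) are equally effective in S. mutans, but in S. gordonii the first cuts colony counts about a thousandfold and the second scarcely changes them. The mechanism is unsettled, and I can't extend that ranking to your species. Both could fail.

Ask for both, and any others they have. Sequence each repressor, promoter, ribosome binding site and toxin gene, as working cassettes can pick up changes during construction. Check your genome for a matching antitoxin. Then insert the variants side by side at your intended loci, and plate dilutions of several clones with and without 1% xylose. Proceed with a variant only where it allows normal uninduced growth and reduces the count at least 1,000-fold.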